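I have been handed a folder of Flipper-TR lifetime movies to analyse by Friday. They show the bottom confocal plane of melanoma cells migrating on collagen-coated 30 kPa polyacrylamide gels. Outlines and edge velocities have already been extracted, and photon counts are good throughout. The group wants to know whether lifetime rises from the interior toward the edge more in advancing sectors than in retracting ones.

My first thought is to plot lifetime inward from the outline and compare edge-minus-interior values between sectors. Would anything spoil that? On glass or PDMS it would mislead me, because adhered membrane there reads about 0.25 ns below free membrane, creating a 1–2 µm rim regardless of actin. These cells are on 30 kPa polyacrylamide, however, where that difference is not evident, so I have no adhesion rim to remove. I will go ahead, keeping the edge pixels, placing my interior reference at least 10 µm inward and comparing the two groups.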